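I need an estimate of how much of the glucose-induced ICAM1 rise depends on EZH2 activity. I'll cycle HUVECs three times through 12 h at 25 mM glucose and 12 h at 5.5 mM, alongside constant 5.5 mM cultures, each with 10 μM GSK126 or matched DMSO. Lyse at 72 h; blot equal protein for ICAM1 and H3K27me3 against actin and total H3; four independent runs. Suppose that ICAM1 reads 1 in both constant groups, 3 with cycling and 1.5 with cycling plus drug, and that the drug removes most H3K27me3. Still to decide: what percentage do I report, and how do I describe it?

The quantity to apportion is the rise above baseline. Cycling adds 3 − 1 = 2 units with DMSO and 1.5 − 1 = 0.5 units with GSK126, so the drug removes 1.5 of the 2 units. The unchanged baseline argues against general suppression of ICAM1 synthesis, and the loss of H3K27me3 shows that the drug reached its target.

If attributing this to EZH2 proved wrong despite those controls, the hidden step would be a second drug target needed only for induction. Other methyltransferases are candidates because GSK126 competes with their shared donor, S-adenosylmethionine. However, it is roughly a thousandfold or more selective for EZH2 over most of them, and competition from cellular donor makes 10 μM less overwhelming than it looks beside biochemical potencies. Another enzyme would have to be both substantially inhibited and necessary for this ICAM1 response, which is unlikely. The closest candidate, EZH1, is roughly 150-fold less sensitive and could be partly inhibited, but it writes the same mark. That is a modest qualification to the attribution.

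A second route to error is incomplete inhibition, since some H3K27me3 remains. If residual EZH2 activity supported the remaining rise, the estimate would be low. With most of the mark gone and only 0.5 units of induction left, this would not alter the finding that most of the response needs the activity, although the remainder cannot be declared EZH2-independent.

The figure to report is about 75%, calculated as 100 × (2 − 0.5)/2, with an interval derived from the four runs. Suitable wording is: “GSK126 (10 μM) reduced the ICAM1 increase induced by glucose cycling by about 75% without changing basal expression, consistent with most of the increase depending on EZH2 methyltransferase activity.” This describes dependence under these conditions and does not imply that EZH2 acts directly at the ICAM1 gene.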